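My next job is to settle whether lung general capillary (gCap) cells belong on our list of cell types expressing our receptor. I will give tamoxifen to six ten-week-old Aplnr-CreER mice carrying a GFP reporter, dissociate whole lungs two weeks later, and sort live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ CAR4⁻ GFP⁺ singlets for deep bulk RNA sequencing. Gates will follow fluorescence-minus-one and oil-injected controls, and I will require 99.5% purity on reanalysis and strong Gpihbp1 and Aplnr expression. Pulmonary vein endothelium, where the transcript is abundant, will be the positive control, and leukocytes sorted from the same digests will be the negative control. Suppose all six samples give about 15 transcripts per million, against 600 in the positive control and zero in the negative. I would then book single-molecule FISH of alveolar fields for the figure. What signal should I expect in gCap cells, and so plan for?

Fifteen transcripts per million, spread evenly, would suggest a few FISH spots per cell at most. But a bulk measurement is an average, and 15 is one fortieth of 600. If cells expressing at the venous level supplied just 2.5% of my RNA, I would get this result with nothing in gCap cells at all.

Could that much arrive by accident? Free RNA from broken veins should also reach the leukocytes from the same digests, and they read zero. Sorting errors look too small as well. Even if the whole 0.5% impurity were venous, it would contribute about 3 transcripts per million, assuming similar RNA content per cell.

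Reanalysis, though, only tells me that cells fall within my gates. Venous endothelium is CD31 positive and CAR4 negative, so GFP alone keeps it out. Aplnr distinguishes gCap cells from aerocytes well, but capillaries grade into venules, and I cannot assume the driver is silent there. With whole lungs digested, any venous cell that recombined would be collected and counted as pure. Oil controls cannot reveal labelling that depends on tamoxifen, and the leukocyte gate excludes these cells. Gpihbp1 and Aplnr would remain strong in a sample that was 97.5% gCap, and all six mice would agree because they carry the same driver.

A few percent of labelled venous cells is therefore plausible and sufficient to explain the entire signal. In that case, FISH would show blank capillaries and occasional bright venules. Fields chosen to contain only alveoli might show nothing, which I could mistake for failed staining.

I will plan for gCap signal at or near background, with the transcript concentrated in veins and venules. That is my better bet, though genuine low expression remains possible. Before booking, I will check the reads for venous markers such as Slc6a2, since levels near one fortieth of those in vein would support this explanation. For FISH, I will image Gpihbp1-marked capillaries alongside veins in the same sections. Meanwhile, gCap cells stay off the list.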